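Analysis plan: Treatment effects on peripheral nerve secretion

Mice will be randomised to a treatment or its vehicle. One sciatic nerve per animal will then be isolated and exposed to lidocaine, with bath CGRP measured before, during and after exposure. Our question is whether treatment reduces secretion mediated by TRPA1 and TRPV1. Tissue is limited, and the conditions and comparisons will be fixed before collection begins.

**Stimulus.** All study nerves will receive 10 mM lidocaine, at which the absence of either channel cuts release by more than 90%. We will not allocate tissue to 30 mM. That dose lowers the normal response and adds channel-independent release, supplied partly by calcium from within the cell, so even full inhibition could be missed.

**Outcome.** After a 30-minute wash, each nerve will undergo a single sequence of buffer, buffer, lidocaine and buffer, for five minutes apiece at 32°C. The outcome is CGRP in the third incubation minus CGRP in the second.

**Comparison.** We will compare arms with a Mann–Whitney test and report the size of the reduction. Any samples exposed to higher concentrations will be excluded from this comparison.

**Validation.** Spare double-knockout nerves, if obtainable, should show no evoked release with our solution.

**Interpretation.** A moderate reduction will be read as consistent with partial impairment. Near-total suppression will not distinguish one affected channel from two. We do not claim that 10 mM is optimal, because evidence on other concentrations is sparse.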